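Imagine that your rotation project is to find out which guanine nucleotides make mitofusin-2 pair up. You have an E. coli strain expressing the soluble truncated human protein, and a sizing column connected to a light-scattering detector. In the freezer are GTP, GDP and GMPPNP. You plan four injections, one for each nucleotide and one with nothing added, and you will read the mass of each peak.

Now, does adding nothing mean that nothing is bound? This protein grew up surrounded by GTP. Purify it in the customary 400 mM salt and 5 mM magnesium, and it keeps its nucleotide and arrives mostly as dimer. Your control has already done what you hoped to watch.

You fix that from the moment you break the cells. Leave magnesium out, and use one molar sodium chloride through lysis and the nickel column. Dialyze overnight at 800 millimolar, still without magnesium, keeping everything cold at pH 7.5. Make both changes, because their effects haven't been separated. Only at gel filtration do you move into 150 millimolar potassium chloride and 5 millimolar magnesium chloride.

Then convince me twice. Show me a 50-kilodalton peak, and show me by ion-pair HPLC that denaturing the protein releases no nucleotide, because monomers can hide GDP.

Now give 50 micromolar protein 500 micromolar ligand for two hours at room temperature. You should see dimers with GTP, and monomers in your other three injections.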